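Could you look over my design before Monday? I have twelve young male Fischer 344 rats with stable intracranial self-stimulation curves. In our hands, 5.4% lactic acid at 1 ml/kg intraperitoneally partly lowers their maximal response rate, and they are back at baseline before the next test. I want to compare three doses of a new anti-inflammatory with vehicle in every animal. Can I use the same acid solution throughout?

Giving every rat one concentration is standard, and it goes wrong when the groups being compared differ in acid sensitivity. Female Fischer 344 rats can be about as depressed by 1.8% as males are by 5.4%, despite matching baselines, and 5.4% may leave them impaired for two weeks or longer. Mixed cohorts therefore need a concentration chosen for each sex.

Your rats are all male, and you already get a partial, reversible effect. Go ahead with 5.4% throughout.

Counterbalance the three doses and vehicle, and add ketoprofen at 3 mg/kg subcutaneously, 30 minutes before acid, as a positive control. Fit sigmoid curves before and after injection. Calculate the fall in maximal rate and the rise in log EF50, where EF50 is the frequency supporting half that rate, then compare treatments within rats. Keep confirming return to the original baseline, and state the acid concentration beside your efficacy estimates.

Reports of the sex difference are limited and inconsistent between labs, so check it with a cautious ascending pilot if you ever add females.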